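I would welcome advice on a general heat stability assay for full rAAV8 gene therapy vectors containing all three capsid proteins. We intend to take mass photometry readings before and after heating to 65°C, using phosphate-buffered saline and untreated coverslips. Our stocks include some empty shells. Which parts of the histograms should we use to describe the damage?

Begin with both halves of the mass axis, since negative values record particles leaving the glass. Under your conditions, unheated full rAAV8 gives a mirrored smear below 2 MDa even when ultracentrifugation detects no small species. Above about 60°C the capsids stick and the smear subsides, so a before-and-after subtraction removes background that the heated sample has already lost.

Heat can also free genomes, which appear near 0.7–1 MDa. Incubate one portion with Benzonase nuclease and another without it for 30 minutes at 37°C. A peak there that only the enzyme removes is DNA.

Follow empty and full shells separately against an internal standard, because losing full ones raises the empty percentage without any ejection.

*How much can I trust the digest, and what if the signal stays?*

It identifies digestible DNA, but it cannot tell you what a surviving signal is. Take such samples to sedimentation velocity ultracentrifugation. Report fragments if that confirms them, and otherwise keep those counts out of your damage score.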